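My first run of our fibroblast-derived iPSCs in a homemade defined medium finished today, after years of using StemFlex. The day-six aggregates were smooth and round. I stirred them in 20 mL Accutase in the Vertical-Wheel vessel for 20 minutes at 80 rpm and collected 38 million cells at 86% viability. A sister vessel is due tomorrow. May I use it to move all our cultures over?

Harvest counts come only from cells that escape lysis and DNA clumps, so 86% viability could conceal losing over half the culture.

Tomorrow, withdraw 3 mL while everything is suspended. Pellet it, digest in 1 mL Accutase for 20 minutes at 37°C with occasional flicking, then triturate and count. Divide that concentration by three and multiply by the remaining culture volume. Recovery is your harvested total divided by this figure.

If recovery falls below StemFlex's, keep StemFlex and test gentler dissociation. With enzyme time matched, shear is the leading, unconfirmed explanation.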